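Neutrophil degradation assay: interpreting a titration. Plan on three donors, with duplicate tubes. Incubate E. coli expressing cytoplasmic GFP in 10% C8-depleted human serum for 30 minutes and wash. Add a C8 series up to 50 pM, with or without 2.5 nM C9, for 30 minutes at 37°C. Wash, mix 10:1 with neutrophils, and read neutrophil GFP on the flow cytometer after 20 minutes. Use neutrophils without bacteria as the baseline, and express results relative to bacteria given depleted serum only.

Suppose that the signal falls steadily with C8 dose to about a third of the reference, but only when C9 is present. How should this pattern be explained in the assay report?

What my cytometer sees is fluorescent GFP associated with each neutrophil, which depends on what the bacteria carried, how many were taken up, and what happened afterwards. The need for both C8 and C9 points to complete membrane attack complexes, but would the signal fall without any degradation?

It could if bacteria leaked GFP or were lost before mixing. However, these pores form in the outer membrane, and the resulting inner membrane damage can admit small dyes while retaining GFP. Washing also removes most serum lysozyme before pores form, so I doubt that lysis explains a two-thirds loss. Reduced uptake seems unlikely too, since all tubes were opsonised identically before C8 was added.

Quenching is harder to dismiss. Permeabilised bacteria cannot protect GFP from acid or oxidants. Neutrophil phagosomes acidify little this early, but they make hypochlorous acid, which can bleach GFP without digesting the bacterium.

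I would report a C8-dose-dependent, C9-dependent loss of neutrophil-associated GFP, most likely because the pores let phagosomal enzymes and oxidants damage ingested bacteria faster. Before calling it degradation specifically, I would confirm bacterial counts and brightness without neutrophils, verify equal uptake with a stable surface label, and look for loss of rod shape by microscopy.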